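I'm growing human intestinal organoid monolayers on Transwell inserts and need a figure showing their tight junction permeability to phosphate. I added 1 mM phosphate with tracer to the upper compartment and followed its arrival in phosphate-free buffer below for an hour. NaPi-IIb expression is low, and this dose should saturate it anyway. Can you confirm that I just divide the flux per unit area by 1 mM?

That calculation could credit the junctions with phosphate that went through the cells. A saturated carrier runs at full speed, and even low expression can rival diffusion at 1 mM. In sister inserts, put 1 mM phosphate and tracer below and phosphate-free buffer above. Check that transepithelial voltage is near zero, since inserts are unclamped. Matching fluxes support passive movement. If downward flux is greater, treat the excess as active and divide the upward flux by 1 mM instead, remembering that secretion or edge leaks inflate it. Until then, label your figure apparent total permeability.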